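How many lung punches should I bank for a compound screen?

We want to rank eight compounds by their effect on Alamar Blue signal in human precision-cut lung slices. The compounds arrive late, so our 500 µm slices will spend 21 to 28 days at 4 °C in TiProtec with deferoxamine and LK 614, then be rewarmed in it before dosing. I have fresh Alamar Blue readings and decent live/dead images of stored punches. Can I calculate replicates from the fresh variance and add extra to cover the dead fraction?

Change the storage solution before calculating replicates: leave out both iron chelators. With deferoxamine and LK 614, your starting signal could be around twofold lower at three weeks and fivefold lower at four than without them. That shrinks your assay window and could make storage age look like a compound effect. The dead fraction cannot correct for it, because metabolically weakened cells still stain live.

The effect is not widely confirmed, so run a pilot. Randomize each donor's punches between the two formulations and store them for your real interval. Rewarm for three hours at 37 °C in the storage solution, then read triplicates after two hours with Alamar Blue in warm, phenol-red-free DMEM/F-12. Pick the formulation by 100 × (stored − blank) / (fresh baseline − blank).

Size the screen from the variability of those stored, rewarmed punches, treating donors as your biological replicates. Match vehicle controls by donor and storage age. Even chelator-free tissue may be down to half its original activity after a month, so aim for two weeks or less if deliveries allow.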